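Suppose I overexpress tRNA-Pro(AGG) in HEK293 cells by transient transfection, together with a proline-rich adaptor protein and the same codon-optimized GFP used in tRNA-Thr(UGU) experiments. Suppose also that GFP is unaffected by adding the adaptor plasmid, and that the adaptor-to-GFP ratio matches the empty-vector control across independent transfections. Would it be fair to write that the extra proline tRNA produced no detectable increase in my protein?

Yes, that would be a fair reading. A flat ratio can conceal an increase when the tRNA lifts the reporter along with the target. That is a real concern with tRNA-Thr(UGU), which raises codon-optimized GFP in transiently transfected HEK293 cells even though the reporter has very few matching codons. With that tRNA, you would report the proteins separately against a loading reference.

You are using tRNA-Pro(AGG), however. It is about as scarce in HEK293 cells, but it does not raise this GFP. There is therefore no reason to suspect that a tRNA-driven rise in the denominator has canceled a rise in your adaptor. In the case you describe, the adaptor leaves GFP alone as well, so both conditions for using the reporter as a normalizer are met.

Calculate adaptor over GFP for each transfection, express it relative to empty vector, and show the mean with its spread. Report that tRNA-Pro(AGG) gave no detectable increase under your conditions.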